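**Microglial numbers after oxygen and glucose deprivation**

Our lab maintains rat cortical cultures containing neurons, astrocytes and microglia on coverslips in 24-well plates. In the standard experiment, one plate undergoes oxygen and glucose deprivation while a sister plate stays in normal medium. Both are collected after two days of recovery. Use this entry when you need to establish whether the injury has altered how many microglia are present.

1. **Choose Iba1 or CD11b for the total.** This decision matters most. IB4 alone can miss ramified microglia on astrocytes while showing round, activated ones strongly. Controls then read too low, and a change of shape resembles proliferation. A more permissive threshold lets in background.

2. **Prepare both plates together.** Use 4% paraformaldehyde for 25 minutes, then 0.1% Triton X-100, then 2% donkey serum for two hours. Shared handling keeps staining differences out of the comparison.

3. **Leave all coverslips in primary overnight at 4°C.** Begin with rabbit anti-Iba1 at 1:800, or OX42 at 1:50 for CD11b. Optimize on uninjured cultures, because their delicate processes are the hardest to see.

4. **Add the fluorescent labels.** Follow one hour of Cy3 or Cy5 secondary with a nuclear counterstain. To measure the round subset, include FITC-IB4 in buffer with calcium, which supports lectin binding.

5. **Acquire a minimum of ten random fields per culture.** Hold the settings steady and never navigate by lectin, which would draw you toward activated cells.

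6. **Count each nucleus enclosed by an antibody-positive body.** Ignore shape and IB4 intensity so that both forms contribute equally.

7. **Tally round, IB4-bright cells separately.** Their similar sizes allow automated detection. Judge brightness relative to neighboring astrocytes, match the size and intensity limits to coded hand counts, and apply those limits throughout.

8. **Record density and round fraction.** Density is antibody-positive cells per unit area. The fraction is round, IB4-bright, antibody-positive cells over all antibody-positive cells. Shape alone does not establish activation, so confirm that with MHC II or IL-6.

9. **Validate before ever dropping the antibody.** The lectin's shortfall has been seen but not quantified, and may vary with staining conditions. Read double-stained controls with the antibody channel hidden, then reveal it and calculate detection rates for each shape. Accept lectin-only totals only if the two stains agree.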